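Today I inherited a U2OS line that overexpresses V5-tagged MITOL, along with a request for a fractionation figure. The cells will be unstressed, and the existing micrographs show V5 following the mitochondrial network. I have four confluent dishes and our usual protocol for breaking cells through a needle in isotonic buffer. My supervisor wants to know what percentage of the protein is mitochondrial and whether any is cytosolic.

The obvious move is to spin once and call the pellet's share mitochondrial, trusting four transmembrane segments to hold. But tagged MITOL can come loose in quantity during the preparation. I would undercount the mitochondrial protein and might describe a cytosolic pool that never existed.

Since p97 may keep pulling it out after lysis, my key change is 10 µM NMS-873 in the breaking buffer. Two dishes' worth of harvested cells will go into that buffer and two into vehicle buffer, promptly and on ice. Pretreatment would interfere with real trafficking, so I'll avoid it.

Once the nuclei are gone, I'll take pellets at 3,000 × g (P1) and 100,000 × g (P2), keeping the supernatant (S). I'll blot matching cell equivalents for V5, TOM20, PMP70 and LDH. Release is S/(P1 + P2 + S), provided that sum agrees with the input. P1/(P1 + P2) gives only the mitochondria-rich share of pelleted protein.

I can't assume the inhibitor itself helps, so I'll judge that against vehicle and show the micrographs beside the blot.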